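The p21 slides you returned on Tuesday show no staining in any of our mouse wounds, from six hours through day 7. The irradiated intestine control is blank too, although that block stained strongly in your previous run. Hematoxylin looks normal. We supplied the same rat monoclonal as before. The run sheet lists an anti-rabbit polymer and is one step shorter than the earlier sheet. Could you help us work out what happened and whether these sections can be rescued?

The likeliest explanation is that a rabbit anti-rat linker was left out of our run. An anti-rabbit polymer won't reliably detect your rat primary without it, which fits both the shorter sheet and the blank control. I'm sorry about that. These slides say nothing yet about p21 in your wounds, and there is a good chance of rescuing them.

I suggest we proceed in this order:

1. We compare the two run sheets to confirm the missing step. If it was antigen retrieval instead, the slides need the full protocol repeated.
2. We soak the coverslip off the blank intestine slide in xylene, rehydrate and reblock. The hematoxylin can stay.
3. We reapply the primary, then mouse-adsorbed rabbit anti-rat linker and polymer for about 30 minutes each, followed by DAB. A mouse-adsorbed anti-rat polymer is a good alternative. We would initially skip repeat retrieval, because skin lifts easily.
4. We stain a fresh intestine section alongside using the earlier protocol, with a no-primary control.

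If both intestine sections stain, we can try one wound slide and then the rest. If only the fresh one stains, we should recut the wounds. If neither does, we would check the antibody aliquot, retrieval and detection reagents.

For quantitative comparisons across time points, I would use fresh sections in one batch, as rescued staining can be uneven. Please send the blocks if you have them.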